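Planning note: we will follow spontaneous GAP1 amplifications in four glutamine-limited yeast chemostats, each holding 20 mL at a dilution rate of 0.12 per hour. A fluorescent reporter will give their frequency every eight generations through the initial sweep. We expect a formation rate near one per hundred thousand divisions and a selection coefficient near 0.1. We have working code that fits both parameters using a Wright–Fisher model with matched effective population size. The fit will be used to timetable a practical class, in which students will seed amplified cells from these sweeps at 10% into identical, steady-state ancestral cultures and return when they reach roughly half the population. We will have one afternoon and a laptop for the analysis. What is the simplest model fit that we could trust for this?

Your class needs the advantage of amplified cells over the ancestor, so the issue is whether a simple sweep fit measures that.

Drift should hardly matter. Assuming ten million cells per mL, 20 mL holds 2 × 10⁸, giving about 2 × 10⁸ × 10⁻⁵ = 2,000 new amplifications per generation. The rise should be nearly deterministic.

Could glutamine depletion erode the advantage? Better importers lower the residual concentration, but that slows both types. Well below saturation, their growth ratio stays roughly constant while dilution fixes mean growth, which Wright–Fisher approximates well. Explicit nutrient kinetics would add parameters you cannot constrain.

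Could formation rate and selection be confused? Formation mostly sets when the rise appears, and selection sets its steepness. Going from 10% to 50% multiplies the odds ninefold, taking about ln(9)/0.1 = 22 generations, so sampling every eight generations in four vessels should resolve the slope. New formation is negligible after seeding at 10%.

Other beneficial mutants could slow the sweep by raising competitor fitness, whereas your students will use fresh ancestors. That risk is greatest late in the experiment, however. Such frequent, strongly favoured amplifications should dominate the initial rise, and you will seed cells from those same sweeps into identical conditions.

Use your existing two-parameter Wright–Fisher fit on the initial rise, fitting each vessel to see the spread, then project forward from 10%. If your generations are doublings, each lasts ln(2)/0.12 = 5.8 hours, so I expect a return after roughly 22 × 5.8 = 128 hours, a little over five days. I am fairly confident that this model is adequate for a target of roughly half, with the fitted coefficient setting the actual day.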